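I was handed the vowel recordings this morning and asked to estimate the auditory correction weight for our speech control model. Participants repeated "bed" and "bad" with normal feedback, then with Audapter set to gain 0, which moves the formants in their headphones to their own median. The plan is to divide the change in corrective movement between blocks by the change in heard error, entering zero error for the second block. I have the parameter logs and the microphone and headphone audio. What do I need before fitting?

That zero needs measuring. Natural deviations are so small that tracking and filtering errors can leave about half their size at gain 0. If so, my denominator would be twice too large and my weight halved. That fraction rests on one implementation, so I need ours.

I'll track both recordings offline over matching windows, convert formants to cents from each baseline median, and calculate each speaker's mean heard distance divided by mean produced distance. The measured heard errors go into the fit. Until then, I'll treat this block as partial attenuation.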